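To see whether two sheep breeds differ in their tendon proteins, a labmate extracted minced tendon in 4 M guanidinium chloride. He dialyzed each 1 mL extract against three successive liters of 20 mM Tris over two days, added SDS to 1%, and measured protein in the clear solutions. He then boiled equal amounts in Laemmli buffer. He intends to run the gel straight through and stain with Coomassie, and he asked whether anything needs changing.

Guanidinium precipitates dodecyl sulfate, so extracts that still contain molar amounts of it leave solid in the wells and stack poorly. Such samples can nevertheless be run by matching them at about 3 M, applying 80 V until the solid forms and the dye enters the stacking gel, and then pausing to flush the wells and exchange the running buffer.

His samples, however, have been thoroughly dialyzed. Three rounds against a thousandfold excess of buffer leave negligible guanidinium, and what matters is the solution that reaches the well. That solution now holds only protein and ordinary sample buffer ingredients. There will be no deposit to flush or excess salt to remove, and adding guanidinium back would only create a problem.

His plan is right as it stands. He should load the equal protein amounts beside a molecular weight ladder, run at his normal voltage without interruption, and stain. He can then compare the breeds in the usual way, looking for band differences that recur across animals.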